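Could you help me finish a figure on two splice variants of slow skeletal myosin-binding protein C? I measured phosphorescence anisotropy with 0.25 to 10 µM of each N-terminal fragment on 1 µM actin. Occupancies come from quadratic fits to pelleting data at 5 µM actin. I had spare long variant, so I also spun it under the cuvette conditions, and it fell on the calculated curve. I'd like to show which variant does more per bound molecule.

Spin the short variant too before drawing the figure. Agreement for one construct doesn't validate another, and your quadratic fits handle depletion without ensuring that Kd and Bmax transfer.

Use 200 µl samples at 1 µM actin, spanning 0.25 to 10 µM fragment, with labeling, phalloidin, buffer and temperature identical to the spectroscopy. Plot both responses against measured fragment bound per protomer.

Should binding be half your estimate, the effect per molecule doubles. Such shortfalls are plausible but little studied, so let your own pellets decide whether anything changes.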